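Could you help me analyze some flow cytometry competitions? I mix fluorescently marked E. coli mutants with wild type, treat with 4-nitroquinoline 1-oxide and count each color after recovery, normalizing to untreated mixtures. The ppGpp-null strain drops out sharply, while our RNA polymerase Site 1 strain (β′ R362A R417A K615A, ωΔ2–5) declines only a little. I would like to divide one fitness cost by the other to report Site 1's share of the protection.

Your color ratios shift according to how much protection each mutation actually removes. Dividing the costs assumes that your allele abolishes Site 1, but it mostly strips phosphate contacts and retains the hydrogen bonds to guanine. It may still bind ppGpp, and your ratio could greatly understate the site's share however precisely you count.

First, build β′ K615A I619A D622A Q623A in your marked background, keeping ω whole. This dismantles base recognition.

Next, purify elongation complexes from wild type and both polymerase mutants. Titrate them against 0.1 µM radiolabeled ppGpp, spot onto nitrocellulose and fit fraction bound = Bmax × C/(Kd + C), where C is complex concentration and Bmax is the plateau. Pocket-mutant binding should be too weak to fit. Including your present allele tests whether it really retains binding.

Then repeat the competitions across doses, adding a strain with both the pocket mutation and no ppGpp. It should fare no worse than the null. Expect the pocket mutant alone to approach the null, but confirm this with colony counts, because competition also reflects regrowth.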